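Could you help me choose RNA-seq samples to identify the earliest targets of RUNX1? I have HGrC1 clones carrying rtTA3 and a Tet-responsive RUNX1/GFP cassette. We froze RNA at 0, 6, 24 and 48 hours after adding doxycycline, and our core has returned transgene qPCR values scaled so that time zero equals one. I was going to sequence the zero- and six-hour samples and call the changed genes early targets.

Hold the sequencing order, because your time-zero cells have probably expressed the RUNX1 transgene since delivery. HGrC1 retains tTA from its Tet-Off immortalization, and tTA activates your promoter without drug. Doxycycline probably just exchanges one activator for another, so your comparison could miss most targets.

First, request the raw Ct values, since scaling to one conceals a high baseline. Subtract reference Ct from transgene Ct, then calculate induction as 2^(untreated ΔCt − treated ΔCt). Abundant starting transcript, green untreated cells and a ratio near one would indicate continuous expression. The small drug response is a mechanistic expectation that these data can test.

If expression is continuous, rebuild with a cumate switch or use transient transfection. Confirm that baseline expression is a small fraction of the later level before sequencing early samples.

Your existing clones can still reveal sustained effects when several are compared with identically selected GFP-only clones. For any comparison involving doxycycline, include treated parental cells and measure their growth, since shutting down immortalizing genes could masquerade as a RUNX1 effect.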